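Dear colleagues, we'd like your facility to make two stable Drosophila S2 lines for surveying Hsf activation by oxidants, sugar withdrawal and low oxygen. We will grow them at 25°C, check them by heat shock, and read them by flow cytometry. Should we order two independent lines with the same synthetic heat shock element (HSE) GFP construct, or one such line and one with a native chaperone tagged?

Your survey spans several inputs, but your acceptance test covers just one. A sensor can excel on that test and be deaf to another input, probably because signaling routes differ in the promoters they favor. Duplicate HSE lines would share any such deafness, and could convincingly agree that sugar withdrawal does nothing.

In budding yeast, HSE-lacZ can report peroxide well and starvation badly, with tagged Hsp26 and Btn2 the other way round, despite strong heat responses from all three. This varies among labs and may not extend to flies.

We recommend one of each type, so that you can check. Run dose and time series for every stress on both, against matched mocks, and choose the readout separately for each stress. Keep reproducible hits even when the other line is flat, and verify them by mutating the responding promoter's HSEs.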